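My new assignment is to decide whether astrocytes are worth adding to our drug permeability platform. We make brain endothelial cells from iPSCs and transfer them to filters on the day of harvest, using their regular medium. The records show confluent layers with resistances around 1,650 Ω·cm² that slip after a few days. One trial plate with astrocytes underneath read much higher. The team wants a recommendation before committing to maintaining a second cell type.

The decision rests on how well the endothelial cells can do alone, and I doubt we know that yet. Our transfer uses no ROCK inhibitor. Even unfrozen cells can end up at about half their attainable resistance that way, despite looking confluent. Pericytes can repair such a loss and appear to induce a barrier. I do not know whether astrocytes do likewise, but simply comparing wells with and without them would never tell me.

1. I will detach the cells with Accutase for 15–20 minutes and pool them. The main portion goes into endothelial medium with **10 µM Y-27632**, which is the change that matters most. A second portion gets none, to represent our current practice.
2. I will seed both at the same density on collagen IV/fibronectin-coated filters. A workable starting point is 3 × 10⁶ cells/cm², though it is not a proven optimum.
3. After 24 hours, I will refill both chambers with medium lacking the inhibitor.
4. Next, I will move half the inserts from each portion over astrocytes, which thus avoid the drug and stay off the seeding surface. I will borrow the pericyte starting ratio of one per five endothelial cells and use endothelial medium throughout.
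5. I will record resistance daily for seven days on duplicate filters from at least three independent differentiations. TEER equals the reading minus the blank reading, with that difference multiplied by filter area.
6. I will report absolute peaks, plus curves normalized to each differentiation's inhibitor-treated monoculture peak.

Should astrocytes only bring untreated cells up to the treated monoculture, one day of inhibitor buys us the same tightness with less work. Should they push past a high, durable control, they have earned consideration. Junction staining cannot make this call, because weakened layers can stain normally. My recommendation will cover paracellular tightness only, as resistance does not measure transcytosis or efflux.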